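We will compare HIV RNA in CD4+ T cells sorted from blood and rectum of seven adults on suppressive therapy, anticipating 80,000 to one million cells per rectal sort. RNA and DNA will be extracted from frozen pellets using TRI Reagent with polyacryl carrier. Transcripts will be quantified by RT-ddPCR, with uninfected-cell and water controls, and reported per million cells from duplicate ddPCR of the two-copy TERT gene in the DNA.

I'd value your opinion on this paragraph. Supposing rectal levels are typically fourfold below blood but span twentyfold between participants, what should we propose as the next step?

I would propose measuring HIV DNA in the same extracts and expressing each transcript per provirus, comparing rectum with blood within each participant. The paragraph is sound, and this is the natural follow-up to that result.

RNA per million cells combines two things: how many proviruses the cells carry and how much RNA each produces. Proviral frequency commonly differs tenfold or more between treated people, so it could explain much of the twentyfold spread. Rectal CD4+ T cells also often carry at least as much HIV DNA as blood cells. If that holds here, the gap per provirus will be fourfold or larger, pointing to lower transcription in rectum. If HIV DNA is also fourfold lower, fewer infected cells would explain the result.

I considered whether the TERT denominator could create the difference, since DNA recovery from TRI Reagent is less consistent than RNA recovery. A loss common to both tissues cancels in the comparison. Any extra DNA loss is most likely in the small rectal pellets, where it would undercount cells and inflate RNA per cell, narrowing the gap. Producing a false deficit would require DNA recovery relative to RNA to be consistently about four times better in rectum, which is implausible with the same cell type, extraction and carrier. Variable recovery may add roughly twofold scatter, but is unlikely to account for a twentyfold range. TERT is a reasonable denominator as written.

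The added sentence could read: "We will quantify HIV DNA by ddPCR in the same samples and compare paired RNA-to-DNA ratios to distinguish lower infection frequency from lower transcription per provirus." Report the seven pairs individually with their counting intervals, since the smallest sorts may contain only tens of proviruses.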